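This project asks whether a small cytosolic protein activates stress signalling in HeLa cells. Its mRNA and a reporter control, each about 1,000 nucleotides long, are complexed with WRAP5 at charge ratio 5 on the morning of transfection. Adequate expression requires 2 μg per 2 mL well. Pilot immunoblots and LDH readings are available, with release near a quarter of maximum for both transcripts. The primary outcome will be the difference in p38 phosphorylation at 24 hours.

Delivery injury could obscure the protein's effect, so particle age will be settled first. Fresh WRAP5 particles can damage membranes at doses that stored ones deliver gently. Both formulations will therefore be held, already mixed, at 4 °C for 30 days. Because supporting evidence is narrow, each will be checked against fresh particles on one plate and one blot. Toxicity will be calculated from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated). The p38 analysis will use equally aged batches if toxicity falls, ideally well below 20%, and expression remains adequate.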